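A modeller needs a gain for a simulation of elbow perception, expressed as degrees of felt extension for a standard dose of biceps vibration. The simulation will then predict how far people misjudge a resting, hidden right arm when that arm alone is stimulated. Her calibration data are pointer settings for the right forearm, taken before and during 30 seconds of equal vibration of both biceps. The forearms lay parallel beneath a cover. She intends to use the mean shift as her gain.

Start with what feeds a pointer setting. The brain appears to use both the judged arm's spindle signal and, when the forearms align, the difference between arms. A simple description is

I = aR + b(R − L),

where I is baseline minus vibrated angle above horizontal, and R and L equal one when the corresponding biceps is vibrated and zero otherwise.

Her calibration has R = L = 1, so it yields a. Her prediction has L = 0, so it needs a + b. With parallel forearms, b is about 2–3°, and her predictions would fall roughly a fifth short. More two-arm data cannot help, because b always cancels.

She should therefore collect randomised right-only and two-arm trials, letting baselines recover between them, and estimate each person's b as the right-only illusion minus the two-arm illusion. She should repeat this with the left forearm rotated outward about 90° at unchanged elevation, where b should approach zero, and give the simulation separate coefficients for each posture.

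The mechanism is inferred, and intermediate postures, moving arms and visible arms would need their own measurements.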